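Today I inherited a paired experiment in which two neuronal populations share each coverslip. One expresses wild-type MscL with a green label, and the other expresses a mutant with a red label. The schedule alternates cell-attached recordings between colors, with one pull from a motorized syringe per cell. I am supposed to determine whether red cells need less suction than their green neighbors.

Sharing a coverslip controls for culture differences, but one pull could leave both members of a pair giving only partial responses. Those little bursts can start at similar pressures even when the channels differ substantially. I need the full responses that often develop after further pulls, recognizable by their larger size, lower noise and crisp closure.

I'll match pipettes and try about ten ramps to 150 mmHg per cell, allowing recovery, then lock the timing and cycle limit for both colors. With color and pressure masked, I'll label the waveforms and discard sweeps with unrecovered baselines. Each cell gets a mean onset pressure for each class, and only full means enter the paired comparison. If one partner never converts, I cannot use its partial value to complete the pair. I'll report such failures, partial thresholds and cycles to conversion.

Support for this approach is narrow, so on this rig I'll verify that full thresholds stabilize, that excised patches agree and that label-only neurons produce no similar current.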